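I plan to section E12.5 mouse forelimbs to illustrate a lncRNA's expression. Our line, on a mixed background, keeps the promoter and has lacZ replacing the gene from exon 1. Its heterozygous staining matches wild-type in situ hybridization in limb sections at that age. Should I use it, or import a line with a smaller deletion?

Your reporter stands in for a gene whose interior is gone. That can matter when the discarded sequence helps to drive or process the transcript. Such a loss may explain why a near-complete Hotair replacement gives a knockout phenotype without reporting expression, while one starting in exon 2 reports faithfully.

For that to affect you, however, your deletion would have to remove something needed for E12.5 limb expression, and the agreement with endogenous RNA shows that it doesn't. The exact allele's record is the best guide to staining, and a validated exon 1 reporter needs no redesign. Use your own line, and stain and section the heterozygotes as usual.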